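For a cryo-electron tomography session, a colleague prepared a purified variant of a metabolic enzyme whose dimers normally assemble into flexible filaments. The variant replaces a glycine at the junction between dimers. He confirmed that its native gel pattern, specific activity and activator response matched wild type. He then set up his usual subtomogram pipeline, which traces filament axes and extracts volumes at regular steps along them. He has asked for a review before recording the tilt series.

Replace axis tracing with a search for individual dimers as the first pass. Sampling along filaments has the same blind spot in tomograms as in ordinary micrographs: protein that has not polymerized never gets extracted. With a junction residue changed, that could be nearly the whole sample.

His quality checks leave this possibility open. Unless catalysis is known to require polymerization, free dimers could account for both the activity and its stimulation. Oligomers that hold together in a gel need not exist as long filaments in vitreous ice.

I would revise the work in this order.

1. He should locate the glycine in the assembled structure and see whether it permits a backbone contact or a rearrangement on joining. Either role makes it an interface residue.

2. He should record unfolding curves for variant and wild type, plus an assembly-defective control if the lab owns one, and subtract the wild-type midpoint from the variant's. If warming releases autoinhibition, he should compare half-activation temperatures after preheating too. Lower values reinforce the warning without proving disassembly, as domain instability lowers both.

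3. He should pick dimer-sized blobs throughout the volume and extract cubes with edges 1.5–2 times the dimer's length. A larger search will cover pairs. Helical symmetry should stay off. If dimers are too small to detect in his tomograms, he should collect untilted single-particle data.

4. Before committing to tilt series, he should examine screening images and reference-free classes, restoring tracing if filaments are there. Wild type vitrified at the same concentration in the same buffer is the essential comparison. A dilution series or mass photometry helps distinguish weak binding from freezing damage.

5. Each ligand needs its own solubility check and its own grid.

Junction substitutions do not always prevent assembly, and direct evidence is still scant. The revised plan will find his protein in either case.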